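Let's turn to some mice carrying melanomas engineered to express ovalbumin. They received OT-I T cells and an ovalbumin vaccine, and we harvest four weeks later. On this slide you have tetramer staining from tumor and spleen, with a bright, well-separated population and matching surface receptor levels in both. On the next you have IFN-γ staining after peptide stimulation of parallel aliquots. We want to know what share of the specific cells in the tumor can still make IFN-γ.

These two numbers come from different physical events. A cell turns tetramer-positive when enough receptors grip the reagent to survive washing, and it turns IFN-γ-positive when hours of peptide push it into making cytokine. Sometimes the second hurdle is the lower one. Shortly after you vaccinate against a self antigen, tumor cells of the CD8 lineage with scarce or weak receptors can respond without ever staining, and then you cannot use the tetramer count as your total.

Is that our situation? Look at the receptor. OT-I binds a foreign peptide with high affinity, and these cells display as much of it in the tumor as in the spleen. We have no reason to think they are slipping under the gate.

So do what you were going to do. Express both measurements as percentages of CD8+ T cells, subtract their backgrounds, and divide IFN-γ by tetramer. Repeat that for the spleen. Call it an estimate, since you used separate aliquots. If the tumor's share is lower, you can read that as a loss of cytokine production.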